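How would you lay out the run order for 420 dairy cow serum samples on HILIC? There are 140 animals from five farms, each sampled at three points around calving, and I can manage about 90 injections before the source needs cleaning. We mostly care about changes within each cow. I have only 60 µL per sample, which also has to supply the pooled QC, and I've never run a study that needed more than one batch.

Keep each cow's three samples together in the same batch, injected consecutively in random order. Batch differences and slow drift then largely cancel out of the within-cow comparisons.

I'd run seven batches of 20 cows, or 60 samples each. Spread every farm proportionally across batches (four cows per farm if they're equal in size), balance parity or health group where you can, and randomize cow order. Use the six possible time point orders about equally. Six batches would fit only with almost no room for reinjections.

Start each batch with a solvent blank, an extraction blank, a standard mix and about ten conditioning injections of pool, since HILIC settles slowly. Then inject a QC, repeat it after every six samples, and finish with an extra QC and a blank. That makes 86 injections. Clean the source between batches and recondition every time.

Take 10 µL from each sample for a 4.2 mL pool, and freeze it at −80 °C in single-use aliquots. Extract 20 µL of sample with 80 µL of cold 1:1 acetonitrile and methanol containing labeled internal standards, and inject about 2 µL from insert vials. That leaves enough serum for one repeat. Set aside the pool and extraction aliquots during the same thaw, then extract batch by batch, keeping each cow together. If that initial aliquoting is impractical, a pool from a subset balanced by farm and time point works well.

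Use one column and one mobile phase recipe throughout, with at least ten column volumes of re-equilibration. Rehearse on the pool first, and collect your identification MS/MS and a QC dilution series then. Check internal standards after each batch, and if an injection fails, rerun that cow's whole trio.

Afterward, correct drift against the QCs within each batch, align batches on their QC medians, drop features with QC variation above about 30%, and fit a mixed model with cow as a random effect.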